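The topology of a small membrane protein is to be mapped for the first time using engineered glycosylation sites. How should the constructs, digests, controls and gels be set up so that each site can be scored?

I'd make one construct per position, each with a single acceptor site, and translate them with rough microsomes. Glycosylation then marks that position as luminal. Remove native sites first, and place Asn-Ser-Thr in each terminus and predicted loop, avoiding a following proline. Keep the Asn at least 14 residues from the membrane and well clear of the stop codon. Extend short loops with neutral linkers, preserving nearby positive charges because they influence orientation.

Translate with labelled methionine for 60 minutes at 30°C. Give each construct four lanes: no membranes, membranes, mock digest and Endo H. For digests, pellet the membranes, denature in SDS and DTT at about 50°C to limit aggregation, and digest for an hour at 37°C, pH 5.5. Include the site-free parent and a known glycoprotein.

Use 15% or Tricine gels and phosphorimage. Each glycan adds about 2.5 kDa, which Endo H removes apart from one sugar. On a small protein, that GlcNAc can keep the product just above the unmodified band, so a complete digest may give a tight doublet. Score glycosylated signal in the mock lane as a fraction of the total, compared with your positive control.

A negative site may be cytosolic or merely inaccessible, so move it or confirm by proteinase K protection, with and without detergent. For intermediate scores, use carbonate extraction to remove uninserted protein before considering mixed topology. If insertion is poor, express tagged versions in cells.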